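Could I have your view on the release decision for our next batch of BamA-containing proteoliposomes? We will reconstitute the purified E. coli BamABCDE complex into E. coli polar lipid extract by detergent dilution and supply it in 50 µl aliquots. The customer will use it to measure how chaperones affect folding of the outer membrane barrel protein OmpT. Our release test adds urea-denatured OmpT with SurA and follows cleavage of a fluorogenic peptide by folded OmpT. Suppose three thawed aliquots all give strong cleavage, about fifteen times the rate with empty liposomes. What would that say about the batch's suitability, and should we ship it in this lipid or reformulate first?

A release test is useful when the signal depends on the thing you are selling, under conditions like those the customer will use. This one rests on a simple chain of events. Unfolded OmpT cannot cut the peptide, SurA keeps it able to fold, and the Bam complex inserts it into the membrane, where it becomes an active protease. We should ask whether anything could bypass that chain in your batch.

The main possibility is that OmpT folds into the lipid unaided. Barrel proteins can do this quite readily in thin, synthetic phosphatidylcholine bilayers, which would make Bam look more useful than it is. E. coli polar extract, however, is rich in phosphatidylethanolamine and is a poor host for unassisted folding. Your empty liposomes measure that route directly, along with any cleavage contributed by the OmpT and SurA preparations, and they give only about a fifteenth of the rate. A protease carried along with Bam is conceivable, but with a purified complex and nothing suggesting contamination, it is an unlikely explanation for so strong a signal.

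Then consider whether the result carries over to the customer. Activity with one barrel protein would not guarantee activity with every other, but they will use OmpT, the very substrate you tested. The lipid resembles the phospholipid mixture Bam normally meets, and its low background helps when comparing chaperones. It is not a complete outer membrane, and lipopolysaccharide influences OmpT activity, but strong cleavage shows that this formulation gives a usable readout. Some complexes may face inward, yet enough are evidently accessible. Finally, you tested three thawed aliquots, so the result already includes the effects of freezing and dispensing.

That result would show, with good confidence, that the batch supports Bam-dependent OmpT folding and suits the customer's experiment. Ship it in E. coli polar lipid extract, without reformulating.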